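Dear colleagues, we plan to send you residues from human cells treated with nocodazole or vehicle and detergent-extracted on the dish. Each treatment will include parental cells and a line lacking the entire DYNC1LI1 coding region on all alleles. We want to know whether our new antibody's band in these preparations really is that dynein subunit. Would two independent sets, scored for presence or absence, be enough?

People usually worry that a knockout still makes a detectable fragment, but your complete deletion excludes that. We also considered that a residue combines several structures, so assigning its whole signal to one of them exaggerates that structure's share. With nocodazole, residual dynein goes up while tubulin goes down, apparently because the nuclear envelope recruits it and survives extraction. Your treated parental lane may well be the darker one.

That misleads only when intensity is read as microtubule binding. You are asking about identity, and no relocation can put DYNC1LI1 into cells that lack its gene.

Two sets are reasonable for this qualitative check. Send equal cell equivalents, and we will run each knockout beside its matching parental sample with our routine total-protein stain. Accept the band if it has the expected size in parental cells and is missing from the knockout in both sets.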